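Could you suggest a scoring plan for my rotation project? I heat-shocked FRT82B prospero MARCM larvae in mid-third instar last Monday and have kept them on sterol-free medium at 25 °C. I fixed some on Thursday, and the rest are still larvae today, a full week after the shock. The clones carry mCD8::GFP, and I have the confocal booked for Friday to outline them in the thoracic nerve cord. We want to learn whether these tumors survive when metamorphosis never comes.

Add Miranda and DNA stains to both batches before Friday. By now, many mutant neuroblasts will be quiescent-like and GFP-negative but still Miranda-positive, so green outlines would understate survival.

Image whole cords, find contiguous clusters of surplus Miranda-positive cells, and count all their members. Leave out solitary neuroblasts at the positions seen in uninduced larvae of matching age and diet. Only then score GFP, reporting the labelled fraction for each batch. Judge persistence from the Miranda totals. This cluster definition lacks lineage validation, so confirm that uninduced cords contain none.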